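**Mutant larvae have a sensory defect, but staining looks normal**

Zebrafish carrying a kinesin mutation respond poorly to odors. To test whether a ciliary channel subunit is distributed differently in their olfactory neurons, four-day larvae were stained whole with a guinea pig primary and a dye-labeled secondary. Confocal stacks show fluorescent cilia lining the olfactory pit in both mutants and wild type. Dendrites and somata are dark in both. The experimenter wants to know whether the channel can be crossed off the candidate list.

Recording "channel distribution unchanged" would claim a result for compartments that were never effectively measured. Wild-type dendrites and somata are below detection, so depletion cannot make the mutant's look darker. Cilia concentrate the channel and may stain well on a much reduced supply.

**Remedy.** Make the wild-type transit pool visible by enzymatic amplification. Take fresh specimens through the primary, then continue from these starting conditions:

1. Run five half-hour washes in PBS containing 0.01% Tween-20.
2. Treat with 4% paraformaldehyde for 20 minutes. Rinse and block again.
3. Bind biotinylated anti-guinea pig, diluted 1:250, overnight at 4°C. Repeat the five washes.
4. Dilute avidin and biotinylated peroxidase together, 1:100 each, in azide-free block. Wait 20 minutes, then incubate specimens for 25 minutes.
5. Give four or more 5-minute washes.
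6. React for 20 minutes with fluorescent tyramide at 1:50 in prewarmed amplification buffer.
7. End the reaction with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash repeatedly in it.
8. Mount in antifade and section optically, at about 0.8 µm, through complete neurons.

**If wild-type somata remain dark,** adjust antibody dilution and reaction time. Compare genotypes only when this signal is distinctly above background and has not leveled off, and develop them identically.

**If everything glows,** omit the primary to test for secondary binding or endogenous biotin and peroxidase. Even with a clean stain, trust cytoplasmic label only if it falls in channel-deficient animals.

**Interpretation.** Judge cilia from a companion batch with the dye-labeled secondary, and judge dendrites and somata from the amplified batch. Report the direction of any change, since tyramide intensity is not proportional to protein. The approach has not been broadly tested, so compare the batches to establish what it adds for this channel.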